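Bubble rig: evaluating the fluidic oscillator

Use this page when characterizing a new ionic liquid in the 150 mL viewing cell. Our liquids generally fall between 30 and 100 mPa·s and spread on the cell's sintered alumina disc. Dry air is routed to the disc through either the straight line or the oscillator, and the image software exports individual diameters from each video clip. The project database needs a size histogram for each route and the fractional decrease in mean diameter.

**Never send oscillating air to the disc until the last baseline clip is saved.** Backflow probably wets and constricts its pores. Afterward, expect straight-line bubbles to be very roughly a third smaller, for some 30 minutes or possibly until the disc is dried. Taking turns between routes would thus hide much of the oscillator's benefit.

1. Mount a cleaned, dried disc. Focus and check for leaks on the straight line, and close off the cell for oscillator adjustments, since setup pulses also count as exposure.
2. Wait for a constant bubble size, then film the whole baseline. Make this session about as long as step 3, because its trend is your drift estimate.
3. Change to the oscillator and equalize mean flow at the cell outlet, so that both routes deliver the same amount of air. Let size settle and film all oscillatory clips.
4. If the booking allows, go back to the straight line and film periodically for an hour or so. Tag clips with minutes since the changeover. The disc has changed, so never merge them with step 2 or estimate drift from them.
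5. Find the number-mean diameters S, O and P for steps 2, 3 and 4. Enter 1 − O/S as the decrease and 1 − P/S as carryover. Confirm that S − O stands well clear of extrapolated drift, which a fixed order cannot cancel.
6. Plot the histograms together. Lingering effects tend to give a shape blending the first two. Declare recovery only when mean and shape both lie within baseline variation, since an altered disc can read consistently.
7. For a true replicate, empty, wash and dry the cell and disc, and verify that S comes back. If liquid is scarce, do one sequence and list its clips as repeated measurements of that run.
8. With spare liquid, add an equally long run without oscillation to see what time alone does. Support for this procedure comes from only one rig, whose sealing may have strengthened the effect.

Thin liquids should be less affected, but viscosity is not a sufficient guide. Mixed ordering is permitted only after you have measured negligible carryover with your liquid in this cell.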